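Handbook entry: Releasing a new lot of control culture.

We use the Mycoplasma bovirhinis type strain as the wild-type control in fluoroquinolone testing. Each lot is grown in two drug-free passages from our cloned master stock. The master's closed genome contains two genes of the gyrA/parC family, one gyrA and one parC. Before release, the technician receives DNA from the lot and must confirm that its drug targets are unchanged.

1. Amplify gyrA and parC with the usual type-strain primers, because they cover both relevant genes in this stock. Such primers mislead when a field isolate carries a substitution in the divergent homolog parC′. The master's closed genome excludes that gene, so no third reaction is needed.
2. Sequence both strands, so that a poor base call is not mistaken for a mutation.
3. Compare the reads with the master, particularly GyrA Ser83 and ParC Ser80 in Escherichia coli numbering, because changes there accompany low susceptibility. Release the lot if they match.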